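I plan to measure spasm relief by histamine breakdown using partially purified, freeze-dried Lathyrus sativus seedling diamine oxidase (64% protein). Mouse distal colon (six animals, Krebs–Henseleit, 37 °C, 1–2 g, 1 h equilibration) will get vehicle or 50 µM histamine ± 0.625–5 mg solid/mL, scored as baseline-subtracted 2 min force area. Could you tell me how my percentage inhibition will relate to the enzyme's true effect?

I first wonder whether everything that inhibits contraction in this powder is diamine oxidase. The 64% figure describes total protein, and the remaining material amounts to roughly 0.2–1.8 mg/mL in the bath. A potent antihistamine could matter at a small fraction of that. However, protein purification generally removes most small plant compounds, and nothing here points to a histamine blocker that would follow the enzyme. I think it unlikely to explain much of the inhibition, although I would match any salts or freeze-drying additives in the vehicle.

Next I ask whether the enzyme can act quickly enough. You are adding 0.4–3.2 mg/mL protein, so even if only part is oxidase, active sites should be roughly micromolar. At an illustrative one turnover per second, that clears much of 50 µM histamine in seconds to a minute or so. Breakdown is therefore a sufficient explanation for a sizeable effect, though premixing will give more inhibition than simultaneous addition, which lets the contraction begin first.

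I also consider the products. Peroxide and ammonia can each reach only about 50 µM. That much ammonia is negligible in this buffer, and I would expect the peroxide to have a modest effect over two minutes compared with removing the agonist. Adding catalase at the top dose would check this.

I expect your percentage inhibition to be a fair estimate of the enzyme's antispasmodic effect under these conditions, rising with dose towards a plateau. It will not equal the percentage of histamine destroyed, because force depends nonlinearly on concentration. Keep the mixing time fixed and calculate inhibition from vehicle-corrected areas. To confirm the mechanism, test the preparation alone and a semicarbazide-inactivated, dialysed portion with histamine, which I expect to have lost most of its effect.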